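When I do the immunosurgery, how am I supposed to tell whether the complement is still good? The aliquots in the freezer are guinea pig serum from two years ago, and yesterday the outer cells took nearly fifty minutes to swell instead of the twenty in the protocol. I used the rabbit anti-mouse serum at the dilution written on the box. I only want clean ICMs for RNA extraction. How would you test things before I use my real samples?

Test it on spare blastocysts alongside a fresh lot. Weak complement is my best bet, since it can fade over two years, especially at minus 20 °C or after thawing and refreezing. Too little antibody is the next possibility, because the dilution on the box may have been meant for another assay.

Remove the zonae with acid Tyrode's and use about five expanded blastocysts per group. Incubate them for 30 minutes at 37 °C in antiserum at either your usual concentration or two to four times that, wash through three drops, and split each set between old and fresh complement at about 1:5. Add a group with no antiserum for each complement to check for toxicity, and look every five minutes. Good reagents make the outer cells swell and bleb within 15 to 30 minutes while the controls stay healthy.

If only the fresh complement works promptly, discard the old stock. If stronger antiserum fixes both, just change that dilution. If everything is slow, check that the drops are really at 37 °C and wash more thoroughly, since free antibody uses up complement, then try another antiserum. Should you have no fresh complement yet, try the old at 1:2, and use it only if lysis is prompt and the controls survive.

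Before the real run, take a few embryos through the whole procedure. Strip off the dead cells with a pipette just wider than the ICM and wash well, because clinging debris carries trophectoderm RNA. Stain some ICMs for CDX2 and OCT4, or compare Cdx2 and Krt8 by qPCR against whole blastocysts, expecting strong depletion rather than zero. Put the real ICMs straight into lysis buffer and keep the timing the same between samples.

Store the new complement in single-use aliquots at minus 80 °C, thaw it on ice and dilute it just before use. Make sure nobody heat-inactivates it along with the antiserum.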